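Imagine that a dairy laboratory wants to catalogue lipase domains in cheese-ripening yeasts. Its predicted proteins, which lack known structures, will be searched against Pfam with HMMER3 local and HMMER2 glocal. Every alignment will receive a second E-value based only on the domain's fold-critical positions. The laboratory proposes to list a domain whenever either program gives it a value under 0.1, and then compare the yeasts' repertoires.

Question 1: What does the proposal assume, and why is that worth testing?

It assumes that 0.1 means the same for both programs. For SCOP sequences rescored against Pfam, it does not. That cutoff passes many wrong hits, and HMMER3 needs one roughly 100 to 1,000 times stricter than HMMER2's to pass the same fraction. The gap has not been established for queries without structures.

Question 2: How can the laboratory find out what applies to its proteins?

It should take a few hundred of the closest labelled examples, such as fungal proteins of known superfamily, and process them exactly as planned. After mapping each superfamily to all its models, it treats other hits as wrong, inspecting the strongest for true homologs. For each program and candidate cutoff, it records the fraction of wrong hits passing, wrong hits per query and right hits lost.

Question 3: What should it do with the counts?

It should judge them against a chosen target, say one wrong hit per twenty proteins. If a shared cutoff gives similar verified errors within that target, it keeps that cutoff. Otherwise, it assigns each program its own before compiling the catalogue.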